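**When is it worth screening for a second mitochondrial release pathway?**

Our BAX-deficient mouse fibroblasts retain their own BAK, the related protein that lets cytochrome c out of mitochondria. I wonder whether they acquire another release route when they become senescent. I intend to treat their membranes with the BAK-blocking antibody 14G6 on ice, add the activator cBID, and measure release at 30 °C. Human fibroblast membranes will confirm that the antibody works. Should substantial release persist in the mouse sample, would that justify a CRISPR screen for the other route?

It would not, because the remaining release could simply come from BAK that you failed to block. In fibroblast membranes, 14G6 needs pre-incubation at 30 °C to inhibit mouse BAK efficiently. Ice suffices for human BAK, so your positive control would give no warning. Do this instead.

1. Divide senescent and dividing-cell membranes into 50 µL portions. Start with 5 µg of antibody for 30 minutes, amounts borrowed from the cold protocol.
2. Pre-incubate at 30 °C, with a matched set on ice to show how much apparent resistance comes from handling.
3. At each temperature, include your human membranes and tubes that omit antibody, cBID or both.
4. Add cBID after the pre-incubation and assay all tubes together.
5. Inspect the tubes with neither addition. If warming alone causes release, repeat with a briefer or cooler step.
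6. Compare each antibody sample with its antibody-free counterpart from the same temperature. If inhibition stays weak, extend the time, then raise the dose, and examine binding by native gel shift.

Even the warm treatment is not established to silence every BAK molecule, so a small remainder is no evidence of a second route.

**Comment:** Why does the mouse protein need warmth? Would a different explanation change your advice?

**Reply:** With soluble protein at 25 °C, 14G6 binds mouse BAK roughly a hundred times more weakly than human BAK, attaching more slowly and letting go sooner. That probably accounts for the poor binding on ice, though the binding site might instead be hidden in cold membranes. The advice is the same under either explanation, because the 30 °C step works in these membranes. Run the warm version first, and fund the screen only if substantial release survives both that treatment and deletion of BAK.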